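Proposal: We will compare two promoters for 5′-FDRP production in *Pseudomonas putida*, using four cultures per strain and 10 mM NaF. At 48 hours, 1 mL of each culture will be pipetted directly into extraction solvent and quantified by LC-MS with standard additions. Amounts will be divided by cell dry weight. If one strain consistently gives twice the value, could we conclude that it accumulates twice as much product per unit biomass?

Review: The obvious objection is unequal ion suppression, but standard additions calibrate each sample in its own matrix.

I also asked whether a selected part is standing in for the whole, since preparation can remove the very thing being counted. Geneticists who keep only sites read in nearly every genome underestimate diversity, because variable sites fail most often. The equivalent here would be keeping only cells. Fluoride-fed *P. putida* releases most of its 5′-FDRP despite growing normally, whether by leakage or export, so pellets could rank strains by retention.

That error requires the medium to be left behind, and you extract cells and medium together. Product counts on either side of the membrane. A consistent twofold difference would therefore support your conclusion about accumulation at 48 hours, and I recommend sampling as written.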